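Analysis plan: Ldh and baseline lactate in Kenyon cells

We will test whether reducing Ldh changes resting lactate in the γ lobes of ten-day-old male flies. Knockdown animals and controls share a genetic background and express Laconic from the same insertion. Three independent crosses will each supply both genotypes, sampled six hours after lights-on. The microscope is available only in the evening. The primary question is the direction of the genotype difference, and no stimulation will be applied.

We will analyze fixed brains, since relative resting differences persist and evening live imaging would miss our sampling time. Following prompt PBS dissection, all samples will receive 45 minutes in ice-cold 4% paraformaldehyde. Each brain will contribute one background-corrected γ lobe YFP/CFP value, compared between genotypes with cross as a blocking factor. We predict higher values after knockdown, meaning less lactate and supporting an Ldh-maintained pool. Given the limited precedent, we will interpret a null result only if brains pretreated with 40 mM lactate show lower ratios than identically fixed PBS controls.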